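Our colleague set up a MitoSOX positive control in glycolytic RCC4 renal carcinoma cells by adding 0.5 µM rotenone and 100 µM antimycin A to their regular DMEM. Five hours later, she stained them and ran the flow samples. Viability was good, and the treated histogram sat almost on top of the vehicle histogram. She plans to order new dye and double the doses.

The dye may be fine, and more inhibitor is unlikely to help. Glucose can mask this response in glycolytic cells. She should keep her doses, wash twice with warm PBS, and treat in glucose-free DMEM with normal glutamine and cystine, preferably using dialyzed serum. Inhibition and glucose withdrawal together can give a strong shift where either alone gives little. Not every lab sees this, so her repeat should cross inhibitors or vehicle with glucose present or absent. She should compare live cells only and shorten the five hours if many die.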